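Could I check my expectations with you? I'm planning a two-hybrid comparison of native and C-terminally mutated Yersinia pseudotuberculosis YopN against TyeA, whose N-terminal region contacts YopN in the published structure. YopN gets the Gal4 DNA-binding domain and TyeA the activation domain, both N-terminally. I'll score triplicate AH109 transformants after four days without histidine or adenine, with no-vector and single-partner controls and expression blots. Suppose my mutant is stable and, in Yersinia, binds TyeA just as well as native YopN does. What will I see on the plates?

If I imagine these plates misleading you despite clean controls and good blots, I arrive at something neither checks, which is whether the fusions can actually meet. The activation domain sits on the end of TyeA that contacts YopN, so it could obstruct binding while the protein looks perfectly healthy.

How likely is that? Contact through an N-terminal region doesn't mean that the terminus itself is buried. TyeA binds through helical surfaces, and Gal4 fusions normally include a flexible linker. Yersinia can even make a YopN–TyeA hybrid by frameshifting that retains considerable function, which suggests that TyeA tolerates an attachment there. Severe obstruction would also stop the native pair from growing, so you would notice it.

To produce a false difference, the tag would have to hinder the mutant substantially more than native YopN. With the same TyeA fusion and equal underlying binding, I see no particular reason to expect that.

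I therefore expect both the mutant and native pairs to grow comparably by day four without histidine or adenine, with adenine selection being more stringent. The no-vector and single-partner controls should stay blank, apart from possible faint background without histidine. That would correctly indicate retained binding, although it would not prove identical affinity.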